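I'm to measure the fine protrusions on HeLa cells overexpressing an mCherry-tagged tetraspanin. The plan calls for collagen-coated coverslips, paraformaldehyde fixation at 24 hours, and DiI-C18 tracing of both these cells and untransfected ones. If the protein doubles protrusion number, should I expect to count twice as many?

One stain must report both native and induced structures. Detectors can respond unequally to different versions of a target, so a new version may look scarce. A two-antibody assay can likewise underread a close relative of its calibration protein, possibly because capture alters the detection site.

Here the unfamiliar version would be concentrated in the overexpressers, so I might see less than a doubling. DiI can underfill tubules induced by the membrane protein M6a. For my tetraspanin, that's only a suspicion.

I'll trace mCherry instead, giving controls the same tag on a surface protein that makes no tubules. Tracing a far-red tagged version alongside DiI should reveal whether the dye misses anything. Fixation can itself remove or shorten protrusions, so I'll compare tag counts and lengths before and after fixing both groups, and measure live if either drops.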